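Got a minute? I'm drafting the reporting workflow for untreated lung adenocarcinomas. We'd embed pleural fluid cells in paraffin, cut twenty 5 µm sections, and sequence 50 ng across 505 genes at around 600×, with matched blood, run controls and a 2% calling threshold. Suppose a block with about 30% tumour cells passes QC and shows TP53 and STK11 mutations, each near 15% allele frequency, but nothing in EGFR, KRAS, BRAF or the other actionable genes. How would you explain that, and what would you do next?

Let's start with what the panel needs. It was built for paraffin-embedded tissue and relies on enough intact DNA, with enough of it coming from tumour. An effusion could let us down because macrophages, lymphocytes and reactive mesothelial cells dilute the tumour and make its fraction hard to judge. But we have an internal check: 30% tumour predicts about 15% allele frequency for a clonal heterozygous mutation, and we see that twice. Matched blood makes germline variants or clonal haematopoiesis unlikely explanations. Even allowing for loss of the normal alleles, we have ample tumour.

Could we still miss a driver through poor DNA or sampling? At 600×, a similar clonal mutation gives roughly 90 supporting reads, against about 12 at our threshold. It would have to be over sevenfold scarcer to slip under. Drivers are usually early events shared by metastatic cells, and these patients are untreated, so that is unlikely if the relevant exons are covered. Passing QC with 50 ng also argues against serious processing damage.

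Then we ask what DNA sequencing sees less well in any specimen. Fusions can break in poorly covered introns, some MET exon 14 skipping alterations escape detection, and modest copy number changes are muted at this purity. That leaves a real gap, though it concerns a minority of cases.

So we read this as a valid result: a TP53- and STK11-mutant adenocarcinoma with no actionable driver detected by DNA sequencing, which is a recognised pattern, particularly in smokers. We confirm coverage of the key exons, report it with those limits, and reflex to RNA testing for ALK, ROS1, RET, NTRK and NRG1 fusions and MET exon 14 skipping, alongside PD-L1 staining. We needn't rebiopsy just because the source was fluid. If RNA is also negative, we send the case forward for treatment as driver-negative disease.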